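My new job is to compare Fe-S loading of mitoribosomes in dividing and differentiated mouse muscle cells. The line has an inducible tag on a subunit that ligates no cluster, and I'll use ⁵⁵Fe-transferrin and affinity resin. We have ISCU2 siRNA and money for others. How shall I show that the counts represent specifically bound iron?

The handy option shuts down a pathway that the whole cell depends on, while my assay relies on those same cells to deliver the label. Whenever a treatment touches the machinery behind a measurement, the number can move independently of the thing I care about. Yeast workers meet this with DTT, which triggers recycling of the endoplasmic reticulum but probably inhibits the tag cleavage that reports it, making a strong response look weak.

My error would run upward. Without ISCU2, cells act iron-starved and stockpile iron in mitochondria, where it probably clumps and comes down with the beads. I could end up rejecting a good assay because its negative control gave the most counts.

So I won't count on core-factor knockdown lowering even a real signal. Not everyone sees the rise, and I'll check with a small pilot of lysate iron and control-resin counts. For the actual test, I'll order siRNAs against the ligating subunits, covering all clusters. I'll transfect on days zero and three, label from three, induce on four and harvest on six. Within each cell state, lysate ⁵⁵Fe per milligram must match between knockdown and control. Specific counts should sink toward those of an unrelated tagged mitochondrial protein, and I'll blot bait and partners alongside.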